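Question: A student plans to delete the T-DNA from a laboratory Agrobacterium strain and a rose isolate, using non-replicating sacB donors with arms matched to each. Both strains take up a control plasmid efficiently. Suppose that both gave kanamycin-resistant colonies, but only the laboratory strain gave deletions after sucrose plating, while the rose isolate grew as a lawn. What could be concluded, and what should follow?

Model answer: The procedure has two successive steps, and growth is the only evidence for the first. When cells can pass an initial selection without acquiring a construct, they also escape any later selection against it. An early failure then looks like a late one.

Native kanamycin resistance would let the rose isolate through without sacB, producing the lawn. The student might wrongly conclude that counterselection needs strengthening. The result doesn't locate the fault, so untransformed cells should be plated and the resistant colonies tested by junction PCR.

Success in the laboratory strain is no assurance, because suicide donors inexplicably give no crossovers in some Agrobacterium strains. If integrants are absent, better killing and further screening are futile. The student should build a borderless, replicating pVS1 donor, with backbone sacB and eforRed, and an FRT-flanked spectinomycin resistance and sfGFP cassette between the arms. Transformants are selected on 100 µg/mL spectinomycin, grown overnight without antibiotics, and plated on M9 containing spectinomycin and 10% sucrose. Green colonies that develop no red are checked by PCR, and Flp then removes the cassette.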